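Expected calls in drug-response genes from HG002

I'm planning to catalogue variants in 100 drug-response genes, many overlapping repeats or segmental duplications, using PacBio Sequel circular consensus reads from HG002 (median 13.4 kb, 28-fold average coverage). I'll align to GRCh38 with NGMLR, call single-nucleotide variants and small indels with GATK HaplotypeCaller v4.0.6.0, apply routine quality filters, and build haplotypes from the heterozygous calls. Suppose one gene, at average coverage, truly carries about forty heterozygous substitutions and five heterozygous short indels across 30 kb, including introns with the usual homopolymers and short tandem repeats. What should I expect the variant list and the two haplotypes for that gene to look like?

The obvious expectation is about 45 heterozygous calls arranged into two clean haplotypes. At 28-fold coverage, each chromosome contributes about 14 reads. Heterozygous sites average one every 700 bases or so, meaning that a typical read links around twenty of them. Reads this long also map uniquely through most repeats, although very long, nearly identical duplications can still defeat them.

What could undo this is the match between the reads and the caller. Circular consensus reads make few substitution errors, but their remaining errors are mostly small insertions and deletions in homopolymers and short tandem repeats. These recur at the same positions, so several reads can share one wrong length. This version of HaplotypeCaller was designed around short-read errors and can interpret that agreement as a heterozygous indel. Routine filters remove some such calls, but also discard some real ones.

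Is that enough to matter? Thirty kilobases containing introns offers dozens of vulnerable tracts, against only five true indels. Even one or two mistakes would be a substantial share of the indel list, and a false one-base change in an exon would look like a loss-of-function allele. The exact number cannot be predicted from coverage. Phasing should survive, because forty reliable substitutions outweigh a few bad sites, and false indels tend to appear on reads from both haplotypes.

The clean expectation therefore holds for the substitutions, but not for the indels. Expect nearly all forty substitutions, probably in one correctly phased block, along with most of the true indels and quite possibly a few false or wrongly sized ones in repeats. Build the haplotypes from substitutions, recall indels with a caller trained on these reads, such as DeepVariant, and compare them with the HG002 Genome in a Bottle benchmark where it covers the gene.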